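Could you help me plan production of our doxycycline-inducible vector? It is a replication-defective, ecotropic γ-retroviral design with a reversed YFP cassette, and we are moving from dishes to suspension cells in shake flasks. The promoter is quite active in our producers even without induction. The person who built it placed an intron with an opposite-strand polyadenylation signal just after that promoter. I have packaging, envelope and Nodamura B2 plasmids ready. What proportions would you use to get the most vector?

Keep your usual transfer, packaging and envelope proportions, and set B2 to zero. Your intron should already stop the YFP transcript before it can form double-stranded RNA with the genome. B2 helps when that RNA is present, but can decrease γ-retroviral output when it is absent.

1. Start with small flasks containing the three plasmids. Expect very little YFP in the producers.
2. Transduce mouse cells with a dilution series and induce with doxycycline. Brightness should equal that from an intron-free version if splicing is efficient.
3. Choose a dilution with less than 20% responders. Multiply their fraction by the cells plated, then divide by mL of stock to get titer.
4. Because the B2 finding is thinly supported and may differ in suspension, check it in at least three flask pairs. Give one flask half as much B2 plasmid as transfer plasmid, and its partner equivalent empty DNA.
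5. If output is poor regardless, look for rival splice sites around the packaging signal. With VSV-G, also consider spliced particles re-entering producers and restarting antisense transcription.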